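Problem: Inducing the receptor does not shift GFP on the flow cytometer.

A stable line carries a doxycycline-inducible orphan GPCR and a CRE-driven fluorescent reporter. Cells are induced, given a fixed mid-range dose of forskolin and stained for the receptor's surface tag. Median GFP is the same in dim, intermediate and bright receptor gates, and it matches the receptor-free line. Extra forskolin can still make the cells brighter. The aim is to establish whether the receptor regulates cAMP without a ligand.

Possible causes: Coupling may be undetectable, or Gs and Gi may be pulling against each other inside each cell. Gating cannot distinguish these, since brighter cells would have more of both activities. Spare fluorescence range does not settle it either.

Remedy:

1. Cross the induction series with three forskolin levels: none, submaximal and high. Begin at 0, 5 and 50 µM and adjust to the line's dose-response.
2. Subtract autofluorescence, then divide median GFP by that of receptor-free cells given the same doxycycline and forskolin. Gs is easiest to see when cyclase is quiet and Gi when it is strongly driven. Brightening at one end and dimming at the other suggests both.
3. Inactivate Gi/o with pertussis toxin at the submaximal level. GFP that now increases with receptor staining supports Gs. This treatment spares Gz.
4. Express the receptor and reporter in Gαs/olf knockout and parental cells. Dimming that emerges in the knockout supports Gi. Recheck the forskolin window, which can narrow sharply.

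Include known constitutive Gs and Gi receptors to verify both interventions before accepting a negative.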